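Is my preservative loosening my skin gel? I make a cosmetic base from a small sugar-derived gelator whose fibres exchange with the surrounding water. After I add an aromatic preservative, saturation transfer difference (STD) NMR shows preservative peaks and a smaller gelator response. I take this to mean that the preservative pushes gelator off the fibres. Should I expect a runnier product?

You cannot tell yet. Fibres have no set number of places to compete for, so the preservative could be building into them. Gelator STD can drop whether the product firms up, softens or stays the same.

Measure dissolved gelator by quantitative proton NMR, with and without preservative, at equal total gelator. Then record a carbon-13 cross-polarisation magic angle spinning spectrum of the wet gel. Broad preservative peaks with less dissolved gelator suggest incorporation and possible stiffening. No preservative peaks and more dissolved gelator suggest softening. Confirm either on a rheometer.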